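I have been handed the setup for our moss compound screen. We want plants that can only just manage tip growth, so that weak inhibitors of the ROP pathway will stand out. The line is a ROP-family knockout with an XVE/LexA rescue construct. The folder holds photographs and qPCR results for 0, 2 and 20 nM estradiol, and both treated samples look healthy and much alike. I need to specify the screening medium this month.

My first thought is to use 2 nM because it is the lowest dose that works. But it could be far above the threshold, leaving enough spare ROP to mask weak inhibitors. The whole passage from round cells to normal filaments can happen under 1 nM, and halving the dose can drop plants a developmental stage.

So I will first put regenerating protoplasts on 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, and on 1 µM. I need that top dose because two similar samples do not prove a plateau. If it brings extra transcript or rescue, I will also test doses between 1 nM and 1 µM.

After five days I will pick the lowest concentration giving reproducible tip growth, provided solvent controls are null and wild type is unaffected. I cannot pick it by aiming for some percentage of normal expression. qPCR may blur the low doses, and full induction might supply less than the native family does.

This range has only one construct behind it, so I will confirm my choice against half and double that dose in the actual screening format.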